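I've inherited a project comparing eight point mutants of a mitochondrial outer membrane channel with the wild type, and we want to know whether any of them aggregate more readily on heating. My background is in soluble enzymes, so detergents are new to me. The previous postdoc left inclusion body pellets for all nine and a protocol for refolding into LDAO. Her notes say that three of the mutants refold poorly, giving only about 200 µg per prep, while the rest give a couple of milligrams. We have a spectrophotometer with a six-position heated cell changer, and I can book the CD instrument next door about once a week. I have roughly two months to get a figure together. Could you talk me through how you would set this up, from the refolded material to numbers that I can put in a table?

I would run turbidity ramps at identical protein and LDAO concentrations, with CD to check folding. The main difference from soluble enzymes is that detergent concentration can shift aggregation by several degrees, even at the same detergent-to-protein ratio. Spin concentrators retain micelles, so concentrating your three poor refolders harder could make them look falsely stable.

Scale up those three refolds, and concentrate all nine by step elution from a small nickel column, if tagged, or an ion exchanger. Follow with size exclusion in one batch of buffer, such as 20 mM sodium phosphate at pH 7, 100 mM NaCl and LDAO, plus 0.5 mM fresh TCEP if there are cysteines. Start with 1% LDAO, since these channels can form oligomers when detergent is low. Keep the main peak, measure A280 and adjust only by dilution with column buffer.

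Spend the first two weeks on wild type. Try 0.1 to 0.5 mg/ml at 1% LDAO in stoppered microcuvettes, then halve and double both together from 0.2 mg/ml and 1%. More protein alone usually clouds earlier, while raising both can delay clouding, apparently because the extra detergent outweighs it. Choose the lowest protein concentration that gives good folding and a complete curve, then fix both concentrations for all nine.

At 0.2 mg/ml and 150 µl, each scan costs 30 µg, so a poor prep covers three scans and CD. Spin samples first, then follow A340 from 20 to 90°C at 1°C per minute. Each run holds detergent-matched buffer, wild type and four mutants, so two runs cover the set. Rotate positions and check the actual temperature with a probe.

Use the next four weeks for three independent refolds of each, leaving two for repeats and the figure. On CD days, collect spectra in a 1 mm cell, looking for the beta sheet minimum near 215 nm, then melt wild type and any interesting mutants. If turbidity proves too weak, heat small aliquots, spin them and quantify the soluble fraction on a gel.

Take the temperature at half the baseline-corrected rise as the apparent aggregation temperature, excluding any late fall from settling. Tabulate the mean and standard deviation across refolds, the difference from wild type in the same run, and the refolding yield, stating both concentrations and the ramp rate. Plot those differences beside normalized curves, and test against wild type with Dunnett's correction.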